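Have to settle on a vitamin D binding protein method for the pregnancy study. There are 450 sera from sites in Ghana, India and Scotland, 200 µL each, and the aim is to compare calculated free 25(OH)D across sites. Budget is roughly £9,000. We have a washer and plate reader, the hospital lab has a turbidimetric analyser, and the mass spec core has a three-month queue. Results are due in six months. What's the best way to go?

I'd use a polyclonal immunoturbidimetric assay on the hospital analyser, with a subset checked by LC-MS/MS. Avoid monoclonal sandwich ELISAs unless proven variant-independent. Some under-read Gc1F, which is common in West Africa, and would falsely inflate Ghana's calculated free 25(OH)D.

1. Book the mass spec queue now and get quotes. Provisionally allow £5,000 for turbidimetry, £2,500 for mass spec and £1,500 for repeats.
2. Confirm the analyser's dead volume before aliquoting. Reserve about 25 µL for mass spec, plus enough for albumin and total 25(OH)D, which need budgeting too if not already measured.
3. Pilot 30 sera for precision and dilution linearity, since pregnancy can push the binding protein above the calibration range.
4. Run all 450 by month three, using one reagent lot, with sites mixed across batches and pooled controls in each.
5. Compare about 20 per site by LC-MS/MS, using shared peptides for quantification and variant peptides to check for isoform bias.

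If the hospital can't take it on, or needs too much serum, use a polyclonal ELISA with the same validation. It needs only a few microlitres, but about 12 plates in duplicate.

Use measured albumin in the calculation and adjust for gestational age, because both proteins change through pregnancy.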